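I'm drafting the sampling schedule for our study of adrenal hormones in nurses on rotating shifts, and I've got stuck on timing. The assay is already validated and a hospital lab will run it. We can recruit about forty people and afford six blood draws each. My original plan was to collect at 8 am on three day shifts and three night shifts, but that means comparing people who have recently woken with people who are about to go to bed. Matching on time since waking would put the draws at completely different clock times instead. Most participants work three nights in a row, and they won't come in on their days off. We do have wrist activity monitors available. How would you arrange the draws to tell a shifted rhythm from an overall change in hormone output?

I'd take three draws on a day shift and three on the third night, and add a 24-hour urine collection to each. Neither clock matching nor wake matching can separate timing from output with one sample per shift. Serial draws show the shape, while urine measures output regardless of when the peak falls.

Draw on arrival, during the shift and just before leaving. Randomize nurses to an early, middle or late slot for the second draw, keeping that slot in both conditions. Use a day shift at least a week after their last night if rosters allow, and balance which condition comes first. The third night gives the rhythm longest to move, though many people will have adapted only partly.

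Workplace draws leave much of each cycle unseen, so a peak moving outside working hours can look like reduced output. Fill that gap with home saliva at waking, 30 minutes later and bedtime, plus one sample in any long gap. Ask the lab now about cortisol and cortisone in saliva and urine, since the blood validation won't cover them. Total urinary cortisol metabolites reflect production better than free cortisol alone.

Run the wrist monitors with sleep diaries from a week beforehand. Fit log concentrations with a mixed-effects cosinor model, allowing mean, amplitude and phase to differ by shift, and analyze the awakening rise separately. A displaced curve with unchanged urinary output indicates a shift, whereas a raised or lowered curve with a matching urinary change indicates altered output. Flattening is also plausible. Expect group estimates only, and simulate the design first to check power.

If you can afford just one addition, choose urine. With blood alone, keep this schedule but limit conclusions about output to the hours sampled. Either way, record exact draw times, meals and caffeine, and screen for glucocorticoids and oral estrogen, which markedly raises total cortisol.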